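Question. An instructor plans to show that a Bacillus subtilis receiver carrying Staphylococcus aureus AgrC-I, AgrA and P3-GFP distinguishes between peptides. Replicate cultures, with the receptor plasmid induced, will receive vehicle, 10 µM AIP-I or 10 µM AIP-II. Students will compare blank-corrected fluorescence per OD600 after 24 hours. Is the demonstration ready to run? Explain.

Model answer. Unequal cell density might seem a problem, but the readings are normalised to OD600. What needs thought is that a receptor is expected to discriminate in a foreign host. Such a transfer can turn a native inhibitor into an activator, by a mechanism that hasn't been established. A specificity demonstration is spoiled if its contrasting peptide is one that reverses. AIP-III is such a peptide, and in this receiver it lands nearer to AIP-I than to vehicle.

The instructor has chosen AIP-II, however, which is known not to activate this receiver under these conditions. It is the appropriate partner for AIP-I, and the claim being demonstrated concerns only the receiver itself.

The demonstration can therefore run unchanged. Students should expect AIP-I to give roughly twice the vehicle signal and AIP-II to fall below vehicle, which shows the intended discrimination.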